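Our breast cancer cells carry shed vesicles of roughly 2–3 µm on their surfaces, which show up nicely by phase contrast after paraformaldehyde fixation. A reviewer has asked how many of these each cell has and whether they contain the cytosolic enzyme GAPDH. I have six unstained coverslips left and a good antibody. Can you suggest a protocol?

Your main risk is washing away what you want to count. Fixed vesicles can come off in just 0.01% SDS with 0.004% Triton X-100, far milder than ordinary permeabilization.

Give one coverslip 8 minutes in room-temperature PBS with 0.0015% SDS and 0.0006% Triton. Follow with a single careful wash, then block and stain without detergent. Evidence for this recipe is limited to macrophages, so confirm that signal exceeds isotype and no-detergent controls, and compare phase-contrast counts before and afterward. Tell the reviewer that stained counts underestimate the original number, possibly by half.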